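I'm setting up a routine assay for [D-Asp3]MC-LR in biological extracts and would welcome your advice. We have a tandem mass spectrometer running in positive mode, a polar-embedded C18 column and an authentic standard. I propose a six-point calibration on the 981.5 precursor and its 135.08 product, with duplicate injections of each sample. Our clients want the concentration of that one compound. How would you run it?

Normally one matches retention time and integrates 135.08, but that also counts overlapping isomers that lack an Adda backbone methyl, which some extracts contain. Put actual samples next to your standard and examine the peak for 553.3, 361.2 and 585.3. When these climb together above the standard's signals, you have the isomers. The first alternative to test is 539.3, although [Dha7]MC-LR produces it too, so verify their separation with a standard. For samples showing the three fragments, give clients a combined isomer figure until you have validated a selective transition.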